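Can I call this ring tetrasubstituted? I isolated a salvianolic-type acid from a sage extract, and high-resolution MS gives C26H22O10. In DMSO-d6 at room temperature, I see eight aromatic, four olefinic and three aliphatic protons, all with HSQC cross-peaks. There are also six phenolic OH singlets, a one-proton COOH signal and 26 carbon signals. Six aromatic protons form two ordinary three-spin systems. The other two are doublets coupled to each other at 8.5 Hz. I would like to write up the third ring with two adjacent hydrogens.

**Best answer:** A ring shows two protons either because it has only two or because another has broadened into the baseline. The latter can happen with these acids in DMSO-d6, especially when an aryl ether lies next to a carboxyl group. It leaves hydrogens unaccounted for and may leave a coupling without a partner. In that event, you would add a few microlitres of D2O, recount, and run HSQC and HMBC warm if gaps remained.

Your hydrogens, however, are all present. Subtracting 15 C–H and seven exchangeable protons from the formula's 22 leaves zero. You actually observed those seven, so the balance does not rest on a guess about hydroxyls. The complete carbon count and paired doublets agree with it.

So yes, assign the ring as 1,2,3,4-tetrasubstituted, since 8.5 Hz is a normal ortho coupling. Place its substituents using HMBC correlations from the two doublets and the side-chain protons, then write it up. You have no need for D2O or heating.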